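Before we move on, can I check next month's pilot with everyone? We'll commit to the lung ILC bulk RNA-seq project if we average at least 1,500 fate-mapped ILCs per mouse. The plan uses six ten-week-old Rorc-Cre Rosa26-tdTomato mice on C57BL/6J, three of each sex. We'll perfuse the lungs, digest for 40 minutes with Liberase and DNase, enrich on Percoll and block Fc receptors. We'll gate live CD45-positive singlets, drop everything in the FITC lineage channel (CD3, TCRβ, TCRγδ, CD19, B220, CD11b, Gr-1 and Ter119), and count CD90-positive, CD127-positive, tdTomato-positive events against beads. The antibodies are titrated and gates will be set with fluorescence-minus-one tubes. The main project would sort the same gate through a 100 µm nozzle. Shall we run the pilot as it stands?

We should ask what could put us on the wrong side of 1,500. Counting noise will not, since even 300 acquired events give about 6% error, and six mice are reasonable for a rough average. Digestion and Percoll lose cells, but the main project will suffer those losses too. Sorting loses more, although even half of 1,500 is workable for low-input RNA-seq. Most lung ILCs are ILC2s and largely unlabelled by this driver, so we should expect a small population, which is why we are running a pilot.

What else could fill that gate? Rorc is expressed in double-positive thymocytes, so essentially all αβ T cells are permanently tdTomato-positive, as are many γδ cells. Many also carry CD90 and CD127. Our three positive markers therefore do little to exclude them, and nearly everything rests on the FITC channel.

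Suppose we recover 300,000 such T cells per mouse, a plausible but assumed figure. If just 0.5% appear lineage-negative, we get 1,500 events without a single ILC. Even 0.1% would supply a fifth of our threshold. Staining both CD3 and the TCRs helps, but they belong to one complex and fall together when it is internalized. Lung autofluorescence and spillover from bright tdTomato can also blur the FITC boundary. Titration optimizes the bulk separation, and fluorescence-minus-one tubes show where unstained cells end, but neither tells us how many dim T cells lie below that line. The leak may be negligible, yet nothing in the plan would show it, and we would sort the same contaminants into bulk libraries.

So we should run the pilot with one addition. We fix part of each surface-stained sample with formaldehyde to retain tdTomato, then stain intracellular CD3ε and TCRβ in a separate channel to measure the T cell fraction within the final gate. We commit only if the corrected average reaches 1,500. I am confident that this check is warranted, though I would not predict that the gate will fail it.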